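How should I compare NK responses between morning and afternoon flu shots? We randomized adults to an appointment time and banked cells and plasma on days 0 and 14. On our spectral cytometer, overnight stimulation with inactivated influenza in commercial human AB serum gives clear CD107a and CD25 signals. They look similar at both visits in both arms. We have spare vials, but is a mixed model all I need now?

Flat results like these arise because the adults who supplied your serum already had influenza IgG. It coats the antigen and stimulates NK cells from both visits, leaving little difference in either marker. CD25 also needs type I interferon, but has no detectable IL-2 dependence, so it reports T cell help poorly. Run two comparisons before modeling.

To measure cellular change, deplete part of one serum lot with protein G and verify removal by influenza ELISA. Stimulate both visits for 18 hours in 10% intact or depleted serum, blocking secretion for the last three, and stain IFN-γ. Within each medium, calculate (antigen minus control on day 14) minus (antigen minus control on day 0). Compare arms within cytomegalovirus strata, because carriers gain little IFN-γ. Don't count on depletion revealing a hidden CD25 increase.

To measure antibody-mediated change, compare six-hour, antigen-induced CD107a on day 0 cells given their donor's day 0 or day 14 plasma. Keep vaccine types apart. Intramuscular vaccination can increase this response, but laboratories disagree even about direction, so establish that in your own assay.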